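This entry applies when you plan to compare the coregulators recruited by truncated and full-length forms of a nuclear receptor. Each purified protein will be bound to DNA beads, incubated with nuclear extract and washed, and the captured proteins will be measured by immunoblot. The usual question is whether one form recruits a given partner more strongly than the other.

1. **Plan a separate input for each form.** One generous amount can understate recruitment. At about four times its best input, ARv7 recovers less CARM1 and E6-AP from HeLa extract on naked DNA with three androgen response elements. The decline is unexplained and persists when unbound receptor is removed. Agonist-bound full-length receptor tolerates about 2 µg. Higher amounts, other factors and chromatin templates need checking.

2. **Standardize everything else.** Suitable conditions are 2 µg of DNA, 1 mg of extract, a 45-minute extract incubation and identical washes, with agonist where needed. Variation in these would obscure the effect of input.

3. **Titrate through the complete assay.** For each new factor, template or extract, test no factor and one quarter, one and four times the planned input. Start from 0.25 µg for truncated receptor and 2 µg for full-length receptor. Blot for a known coactivator and retained factor, because DNA binding alone does not reveal the best amount.

4. **Take the peak or lowest plateau input.** Widen the range if recovery is still improving at either end, as the optimum may lie outside it. Repeat any decline with a second preparation to exclude a peculiarity of one batch.

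5. **Compare the forms in three independent pulldowns.** Put both on one gel each time and detect a shared epitope so that their signals are comparable. Track sample loading with a protein that binds the DNA beads independently of the factor.

6. **Report two measures.** Show absolute recovery and (coregulator signal − no-factor signal) / factor retained after the final wash. Much of the receptor is lost along the way, so the amount added is a poor denominator.

7. **Confirm differences in cells.** Chromatin immunoprecipitation is one way to see whether they hold beyond the beads.

Setting inputs by recovery is workable, but is not established as more accurate than matched loading. Our default is to use the titrated amounts and accept that they differ.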